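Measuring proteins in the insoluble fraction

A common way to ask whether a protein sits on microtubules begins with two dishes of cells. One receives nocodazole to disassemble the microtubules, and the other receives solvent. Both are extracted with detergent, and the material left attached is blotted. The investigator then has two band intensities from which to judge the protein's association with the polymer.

Simple subtraction assumes a constant background, but the residue contains nuclei, which also respond to treatment. Nocodazole lowers residual tubulin yet raises dynein, dynactin, BICD2 and LIS1, apparently through recruitment to the extraction-resistant nuclear envelope. Read each difference as gain elsewhere minus loss from microtubules. Verify disassembly with tubulin and MAP4, and never normalise to dynein. A decrease suggests association, whereas an increase suggests relocation without excluding binding. Because cell types may differ, locate the protein by imaging both conditions before and after extraction, beginning at the nuclear rim.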